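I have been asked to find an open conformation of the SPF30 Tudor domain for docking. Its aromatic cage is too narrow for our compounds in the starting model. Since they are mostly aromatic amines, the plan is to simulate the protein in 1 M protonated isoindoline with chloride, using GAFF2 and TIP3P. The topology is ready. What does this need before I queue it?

I cannot trust positive charge to keep these probes apart. They can π-stack, leaving fewer free to open the cage. I will check a pilot for persistent stacks and a strong ring-centre radial distribution peak at 3.5–6 Å. If they appear, each ring gets an uncharged central dummy atom, with dummy–dummy Lennard-Jones parameters Rmin = 12 Å and ε = 0.0001 kcal/mol, and zero interaction with everything else. The evidence for this fix is narrow, so I will confirm that the peak vanishes and the curve levels off near one.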